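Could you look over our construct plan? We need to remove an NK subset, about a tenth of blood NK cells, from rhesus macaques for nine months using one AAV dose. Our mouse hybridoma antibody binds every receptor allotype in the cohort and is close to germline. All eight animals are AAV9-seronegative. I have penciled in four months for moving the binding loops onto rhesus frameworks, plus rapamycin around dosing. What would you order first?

Order the plain chimera, with unchanged mouse variable domains on rhesus IgG1-LS and three miR-142 target sites in the cassette. Pilot intramuscular AAV9 at 3 × 10^12 genome copies/kg without rapamycin.

This design can sustain depletion for months. Expectations of rapid rejection come largely from heavily mutated HIV antibodies and may greatly overstate your risk. Grafting could cost affinity, and rapamycin perturbs NK cells.

Evidence is still narrow, so check durability yourself. Escalate if anti-drug antibodies rise together with collapsing serum antibody and returning targets.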